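Barium chloride is injected into mouse muscle to damage fibers and wake the stem cells that repair them. It also kills some of those stem cells. A larger injection, chosen for thoroughness, kills more and delays division, making activation appear sluggish.

Fly geneticists silence smell neurons with a toxin gene switched on by warmth. Extra warmth yields more toxin but also more axon damage, which can be misread as the structural result of inactivity. In both methods, turning up the treatment harms what was to be observed.

Exercise

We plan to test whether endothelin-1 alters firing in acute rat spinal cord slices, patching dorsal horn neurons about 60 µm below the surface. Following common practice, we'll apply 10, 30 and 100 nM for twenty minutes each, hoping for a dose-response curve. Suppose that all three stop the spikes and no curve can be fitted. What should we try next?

Solution

Every dose in this series may exceed what the preparation tolerates, and an overwhelmed system looks suppressed whatever its target cells are doing. Bath concentration is our equivalent of injection volume or warmth. The difference is that the trouble may begin in bystanders, the blood vessels. In mouse amygdala slices, 1 nM is enough to constrict them, abolish spikes and unsettle recordings, probably through movement. Spinal cord needs its own check, but a flat curve could be falsely reported as saturated neuronal inhibition.

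Set the silent recordings aside and find the vascular threshold. Try 50, 100 and 200 pM on separate slices, filming a large vessel near the electrode. Reject any dose that narrows it, moves the tissue or changes series resistance by over 15% within 30 minutes. About 200 pM gives stable recordings and partial inhibition in amygdala, although spinal neurons may respond differently. Build the curve only from concentrations that pass.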